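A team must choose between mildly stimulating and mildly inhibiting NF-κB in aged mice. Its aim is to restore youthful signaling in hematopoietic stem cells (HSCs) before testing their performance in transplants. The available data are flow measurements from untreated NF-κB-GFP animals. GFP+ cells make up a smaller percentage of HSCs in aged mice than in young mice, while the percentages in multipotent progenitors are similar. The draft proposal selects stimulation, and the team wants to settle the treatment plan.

Question 1. The shortfall appears in HSCs but not in their immediate progeny. Why does this matter for the choice of treatment?

Answer. HSCs are counted by an identity that activation may cause them to lose. With few positives, an illustrative relationship is:

GFP+ fraction ≈ detectable activation rate / (rate of GFP loss + extra rate at which activated cells exit).

Quicker differentiation in aged marrow would lower the fraction without lowering signaling. Sustained activity too weak to register would be missed as well. The team could therefore end up stimulating a pathway that is already overactive.

Question 2. What should be measured before a drug is chosen?

Answer. The deciding evidence is endogenous activity in freshly harvested cells at both ages. Assay Ser536-phosphorylated p65 in pooled lineage-negative Sca-1+ c-Kit+ (LSK) cells, and Il6 mRNA and surface IL-6R and TLR4 in HSCs.

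Three further checks make the reporter interpretable. Confirm the contrast between HSCs and progenitors within individual mice. Next, expose LSK aliquots to medium alone or to 200 ng/ml LPS with 1 µg/ml Pam3CSK4 for eight hours, since a poor aged response would indicate silencing or defective signaling. Finally, put 500 sorted GFP+ or GFP− HSCs from each age into methylcellulose and reseed 5,000 cells after twelve days. Compute 1 − (secondary colonies from positives / secondary colonies from negatives).

Question 3. How should the findings guide the proposal?

Answer. Stimulation has a rationale only if endogenous activity is reduced. If it is elevated, inhibition is the direction to test, even with fewer green HSCs. Retained inducibility and a larger replating deficit in aged cells would then support loss of activated HSCs. That mechanism remains unproven without fate tracing, and the evidence for the reversal is limited to one reporter line. Whether inhibition improves engraftment must still be tested, with drug action monitored through the endogenous markers.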